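Transfecting muscle precursors is meant to yield fibres that make a chosen protein. Yet cells given the polymer GenJet while detached often stay rounded, possibly stressed by the combination. Treated as an attached layer, they fuse and produce much more.

Ribosome-stalling drugs are meant to preserve associations for a proximity assay, but harsh treatment can reduce the signal, probably by provoking a shutdown of translation initiation. In both, I see preparation changing living cells, and the shortfall passing for biology.

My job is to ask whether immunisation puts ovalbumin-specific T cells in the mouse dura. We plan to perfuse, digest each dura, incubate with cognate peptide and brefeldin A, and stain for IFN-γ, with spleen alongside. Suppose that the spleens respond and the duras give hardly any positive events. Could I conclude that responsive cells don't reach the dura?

I too would be testing cells straight after disturbing them, when they may perform below their ability. Digestion matches the detachment or the harsh drug, and IFN-γ events match the missing signal. Scarce responders dying during incubation would look like responders that never arrived, and a healthy spleen wouldn't exclude that. So I couldn't conclude it.

The ribosome remedy is a milder dose, but mine is closer to the muscle one: stimulate the dura intact and digest afterwards. One laboratory reports much better viability that way, though I can't assume the same gain with peptide. I'll give whole duras about 1 µg/mL peptide with brefeldin A for four hours at 37°C, then digest for 30 minutes, including no-peptide and unprimed controls. Before trusting a negative, I'll compare both orders on matched duras and count the live CD4+ cells that each leaves me.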